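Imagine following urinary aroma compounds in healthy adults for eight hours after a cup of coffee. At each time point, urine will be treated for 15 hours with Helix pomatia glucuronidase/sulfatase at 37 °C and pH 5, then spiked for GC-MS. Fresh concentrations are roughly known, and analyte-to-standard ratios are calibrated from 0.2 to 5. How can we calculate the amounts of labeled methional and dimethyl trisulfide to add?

A urine volume V at fresh concentration C contains CV of analyte. Treatment multiplies this by F, so a spike S gives the ratio R = CVF/S.

Finding no obvious conjugation site, one might assume F = 1 and choose S = CV. But for both compounds F is typically about 10 to 15, for reasons still unknown, which pushes R past 5.

Aiming for R = 1 gives S = CVF. Test a treated pilot aliquot, trying F = 12 first and rerunning if R is out of range. Then start the coffee series with S equal to the measured treated concentration times V.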